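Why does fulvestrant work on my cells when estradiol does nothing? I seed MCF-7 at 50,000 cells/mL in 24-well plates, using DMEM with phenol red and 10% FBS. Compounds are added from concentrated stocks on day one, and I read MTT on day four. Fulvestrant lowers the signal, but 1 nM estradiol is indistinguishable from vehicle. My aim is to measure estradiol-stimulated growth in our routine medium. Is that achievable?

Best answer: It may well be. That pattern does not prove that background estrogen has saturated the receptor. Your serum contributes roughly 7 pM estradiol, and the dye has little effect. More likely, growth-promoting secretions are building up and masking the response.

Drop to about 10,000 cells/mL and allow a night for attachment. Then remove the seeding medium entirely and replace it with warm, fresh medium containing estradiol at its final concentration. Renew it completely every 24 hours, handling solvent-matched controls identically. Re-dosing, using tenfold more hormone or topping up will not do the same job.

Express growth as (treated − blank)/(vehicle − blank), and back it up with counts. Only one laboratory's work supports this, so compare against unchanged wells in your own stock. To test the explanation, add one-fifth volume of filtered three-day conditioned medium at each change and see whether stimulation falls relative to adding fresh medium.

Sparse seeding and daily changes weaken fulvestrant inhibition, so optimize that assay separately. For actual estrogen deprivation, you still need stripped serum.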